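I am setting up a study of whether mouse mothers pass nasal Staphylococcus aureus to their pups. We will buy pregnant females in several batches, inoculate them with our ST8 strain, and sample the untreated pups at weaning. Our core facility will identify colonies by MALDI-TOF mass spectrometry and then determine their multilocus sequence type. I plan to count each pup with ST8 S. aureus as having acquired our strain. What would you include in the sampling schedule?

Culture every female's nose and feces before inoculation, in every batch, and spa-type colonies from mothers and pups alongside your stock and any arrival isolates. Purchased mice can already carry ST8 S. aureus. A mother could resist your strain and pass on her own, and both of your tests would record successful transfer.

Exclude carriers or analyze their litters separately. Keep sham-inoculated mothers from each batch in separate cages, and check that they and their pups stay negative.

Type about 14 random colonies per animal, which detects a 20% minority roughly 95% of the time. A different spa type points to another strain. A match is supportive, but needs whole-genome comparison or a validated strain marker if residents share that type or a baseline sample is missing. Count only pups with the confirmed strain, and report whether their mothers carried it.

Reports of such residents are incidental and come from one facility, so use your arrival cultures to judge how common they are in your supply.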